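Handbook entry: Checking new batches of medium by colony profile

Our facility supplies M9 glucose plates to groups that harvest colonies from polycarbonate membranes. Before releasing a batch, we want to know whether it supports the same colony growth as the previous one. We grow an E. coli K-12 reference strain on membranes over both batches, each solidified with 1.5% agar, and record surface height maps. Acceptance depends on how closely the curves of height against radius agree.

1. **Use a ΔfliC reference strain.** This choice matters most. Firm agar does not immobilize cells sitting on a membrane, and flagellar movement can distort colonies enough to conceal a real batch difference or suggest a false one. Removing flagellin prevents that movement. Derive any further test strains from this parent.

2. **Retain the adhesin and matrix genes.** Reproducible shapes do not require loss of phase-variable flu or fimA, and their loss could alter the profile.

3. **Label the reference.** A constitutive chromosomal fluorescent marker makes founders and colonies visible.

4. **Standardize the inoculum.** After five hours in LB, dilute roughly 1:5,000 into M9 containing 0.5% glucose. Shake at 37°C for 16–22 hours, diluting again as needed to hold OD600 under 0.6, so that founders start in a similar state.

5. **Deposit isolated cells.** Draw an aliquot through a sterile membrane and verify spacing by microscopy, because neighboring founders merge. Include 5 mm discs of 0.45 µm PVDF as a benchmark.

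6. **Transfer at once.** Set membranes face up on 8 mL of agar medium in 35 mm dishes at 37°C. A fixed volume keeps the nutrient supply comparable.

7. **Validate the membrane.** The deletion's benefit rests on images of one K-12 background on PVDF and has not been quantified. On polycarbonate, compare motile and ΔfliC colonies at 24 hours. Require round outlines and agreement between directions before averaging radially, then check that independent replicates overlap.

8. **Compare batches at equal ages.** Growth changes from exponential to linear at about 24–32 hours. Examine local slope alongside height and diameter, because curvature can change alone.

9. **Measure the exterior.** Fluorescent proteins that require oxygen fail to mature in the anoxic interior, so fluorescent volume reads low.

This reference is unsuitable for work on motility or on native structures in which flagella form part of the matrix.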